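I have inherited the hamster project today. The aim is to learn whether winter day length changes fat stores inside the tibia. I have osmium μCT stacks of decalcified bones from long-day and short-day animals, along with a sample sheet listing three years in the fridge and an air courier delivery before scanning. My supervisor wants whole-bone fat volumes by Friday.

That history makes me wonder whether the marrow is all there. A burst proximal cortex would drain fat and could bury a seasonal effect, while leaving the distal end reassuringly bright. I will therefore score coded cross-sections for split walls with marrow loss before segmenting. Only intact bones will supply my proximal and total results. The evidence is sparse and comes from mice, so I will also compare burst and intact specimens within sex and day length, checking whether proximal and total fat drop while distal fat holds steady.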